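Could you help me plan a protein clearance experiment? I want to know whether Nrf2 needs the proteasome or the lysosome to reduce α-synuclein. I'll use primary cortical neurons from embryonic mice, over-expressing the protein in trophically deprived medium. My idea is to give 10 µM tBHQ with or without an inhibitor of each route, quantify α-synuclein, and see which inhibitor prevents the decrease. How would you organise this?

In these neurons, seeing an Nrf2-driven decrease at all depends on which activator you use. They silence Nrf2 epigenetically, and after trichostatin A (TSA) reverses that, CDDO-TFEA lowers α-synuclein but 10 µM tBHQ does not measurably do so. Your inhibitors would have no decrease to block, and tBHQ kills neurons at that concentration as well.

First, establish the effect. Apply TSA at 1 µM for 8 hours, followed by CDDO-TFEA at 250 nM for 24 hours. Compare α-synuclein against vehicle, either drug alone, and identically treated Nrf2-knockout cells.

Next, validate the response in cultures without astrocytes, whose own Nrf2 targets would confuse the reading. Look for increased Nrf2 transcript after 16 hours of TSA, and increased Hmox1 and Nqo1 with the full treatment. Track Jun and viability too, since it isn't yet clear how well neurons tolerate both drugs together.

Once you have a reproducible decrease in healthy cells, add your inhibitors to that regimen, with inhibitor-only controls. Leave tBHQ out of the clearance experiment.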